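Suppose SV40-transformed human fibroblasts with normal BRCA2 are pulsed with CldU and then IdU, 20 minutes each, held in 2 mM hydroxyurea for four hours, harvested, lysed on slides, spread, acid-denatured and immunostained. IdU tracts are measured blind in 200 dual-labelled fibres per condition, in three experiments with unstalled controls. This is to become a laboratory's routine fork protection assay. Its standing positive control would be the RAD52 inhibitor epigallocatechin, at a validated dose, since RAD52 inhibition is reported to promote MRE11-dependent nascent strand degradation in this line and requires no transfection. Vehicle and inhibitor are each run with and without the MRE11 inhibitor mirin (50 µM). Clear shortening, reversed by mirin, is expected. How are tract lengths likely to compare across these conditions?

I need a standing positive control to give a large shortening every time. Blind scoring of 200 fibres in three experiments should reveal that. Either drug could alter fork speed if present during labelling, but the unstalled controls would expose this, and the inhibitor dose is validated.

Does nascent strand degradation necessarily mean a shorter tract, though? After acid denaturation, the antibody detects IdU wherever a labelled strand remains. Each fork makes two labelled nascent strands, and in spreads the sister duplexes generally lie together as one fibre. If MRE11 removes one strand and the other survives, I still see a full-length tract. Clear shortening requires loss of both over kilobases.

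How much loss would I need? At roughly 1 kb per minute, the IdU tract is about 20 kb, or 8 µm. Removing several hundred bases from a reversed fork changes that by a few percent, while a convincing 30% drop requires about 6 kb from both strands.

That can happen when BRCA2 is missing and RAD51 protection fails. These cells have normal BRCA2, however. Inhibiting RAD52 may give MRE11 more reversed forks to act on, but RAD51 can still be loaded, so resection could well be limited or confined to one strand. The reported degradation could be real and still barely register here. Mirin cannot resolve this, since it can only reverse shortening that I can see.

I therefore expect broadly similar tract lengths with vehicle and epigallocatechin, with or without mirin, and at most a modest shift rather than dependable shortening and rescue. I would not read that as proof that no resection occurred. I would make BRCA2 depletion the standing positive control, accepting the transfection, and confirm mirin-sensitive shortening in this line before the assay becomes routine.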